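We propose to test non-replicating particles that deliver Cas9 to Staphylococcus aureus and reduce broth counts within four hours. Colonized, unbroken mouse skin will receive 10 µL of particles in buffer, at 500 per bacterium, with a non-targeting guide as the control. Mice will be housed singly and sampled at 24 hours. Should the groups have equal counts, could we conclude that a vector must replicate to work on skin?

The proposal pairs a process that takes hours with conditions that last minutes. When a treatment relies on its recipient to manufacture the active ingredient, successful entry is only the start. If the recipient's surroundings then stop supporting synthesis, the treatment can fail with its cargo already inside.

Here the bacteria have to produce Cas9 and guide RNA, and your buffer will evaporate in roughly a quarter of an hour. Equal counts could therefore arise with perfectly adequate particles, and you would abandon them for a reason you hadn't tested.

Temperate Cas9 phage applied to skin in liquid can appear inactive at your dose yet kill when given in hydrogel, probably because expression needs hydrated cells, although retention may contribute. I suspect the same of your particles, but that is untested.

Please make hydrogel the main vehicle. Mix each 10 µL dose into about 40 µL of a sterile, antimicrobial-free gel that preserves particle activity, and confirm that the site stays moist for your four hours. Run both guides in both vehicles, comparing mean log₁₀ counts within each. Killing in gel alone would show that replication is unnecessary, and a failure would be worth interpreting only on skin that had stayed wet.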